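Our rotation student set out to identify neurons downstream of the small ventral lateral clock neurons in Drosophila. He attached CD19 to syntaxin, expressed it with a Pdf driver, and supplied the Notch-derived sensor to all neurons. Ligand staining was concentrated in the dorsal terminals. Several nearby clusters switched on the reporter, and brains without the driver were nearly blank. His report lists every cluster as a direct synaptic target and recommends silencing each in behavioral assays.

Hold off on the silencing crosses. Blank controls show that labeling needs the ligand, but ligand at a nonsynaptic contact would pass that control too. Syntaxin fusions, like neurexin fusions, can look presynaptic and still mark unconnected cells.

Mistakes are hard to recognize in the dorsal brain, so qualify the ligand in the antennal lobe. Drive it in a single olfactory receptor neuron class, with the receptor limited to projection neurons of many glomeruli and a membrane-bound reporter. Count labeled uniglomerular cells innervating other glomeruli, and drop the ligand if they outnumber those in driverless flies. Include neuronal synaptobrevin and syndecan fusions, which are likelier to pass, using the receptor with neuroligin's intracellular domain.

Then return to the clock neurons with both, if they pass, and report the fraction of hemispheres containing each target. Synaptobrevin may be more consistent here, as syndecan can collect in cell bodies and label the donors. Published experience is mixed, so also check known non-partners of the clock cells. Confirm new targets by electron microscopy or paired recordings.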